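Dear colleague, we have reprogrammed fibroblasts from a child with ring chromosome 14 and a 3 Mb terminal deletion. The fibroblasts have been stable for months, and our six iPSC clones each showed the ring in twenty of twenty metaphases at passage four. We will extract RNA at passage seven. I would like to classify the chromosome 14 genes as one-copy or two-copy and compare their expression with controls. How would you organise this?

Save DNA from each of the six passage seven harvests, and put it on a copy-number array with SNP probes. Your classes must come from those profiles. An iPSC ring can change substantially within a few passages despite stable fibroblasts, and even twenty of twenty metaphases tells you little about which genes it holds.

Next, compare each profile with the child's. Translate segment log2 ratios L into average copies using C = 2 × 2^L, with known regions as your guide to noise and compression. Classify genes, clone by clone, only where C is indistinguishable from one or two. Leave out intermediate segments or fit them continuously, and keep duplications apart.

Then read the SNP genotypes. A two-copy chromosome 14 that is homozygous throughout indicates that the normal homologue has doubled and the ring has gone, so even your 3 Mb region has two copies. Look for trisomies elsewhere too, particularly 12 and 17.

Finally, compare with your metaphase counts, trusting the matched array for bulk dosage. Wherever it confirms the original breakpoints, you can use them.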